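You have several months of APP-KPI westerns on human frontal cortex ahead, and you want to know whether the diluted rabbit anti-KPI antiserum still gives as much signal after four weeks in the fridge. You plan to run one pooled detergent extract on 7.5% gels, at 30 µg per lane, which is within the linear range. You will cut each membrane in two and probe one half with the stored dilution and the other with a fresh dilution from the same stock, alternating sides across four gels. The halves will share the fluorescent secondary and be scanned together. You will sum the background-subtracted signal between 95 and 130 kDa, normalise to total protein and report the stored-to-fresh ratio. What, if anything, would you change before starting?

The number you want is a ratio between two halves of one membrane, so let us follow those halves through the procedure. They carry the same pooled extract, run on the same gel and transferred together. Differences between brains, and most differences between gels, therefore drop out.

One side of a gel can transfer better than the other, but you alternate sides and normalise to total protein. The secondary and the scan are shared, so neither should favour one dilution. Saturation could hide a loss of signal, but 30 µg is within your linear range and fluorescence suits this measurement.

Next, consider the window from 95 to 130 kDa. APP runs as several bands because of splicing and glycosylation, and summing them avoids arbitrary decisions about where each ends. An antiserum could contribute some unrelated signal there, but you are asking whether its signal holds up, and the same proteins are present on both halves. A separate specificity study would answer a different question. Any haze from an ageing solution should be largely handled by background subtraction.

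That leaves the two solutions. They come from one stock, which removes variation between bleeds. If the stock itself were decaying just as fast, the ratio would flatter the stored dilution, but concentrated serum kept properly should change very little in four weeks. Repeated use could deplete the diluted antibody, but you have described storage, and the result should be read as applying to that.

You might also wonder whether the antibody is in such excess that a modest loss would go unseen. If so, the working dilution still gives as much signal, which is exactly what you need to know. Four gels will not resolve a change of a few percent, but should reveal a loss large enough to affect your routine.

I would run it as planned and report the four ratios with their mean and spread. I am confident the comparison is fair, and I moderately expect a ratio near one.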